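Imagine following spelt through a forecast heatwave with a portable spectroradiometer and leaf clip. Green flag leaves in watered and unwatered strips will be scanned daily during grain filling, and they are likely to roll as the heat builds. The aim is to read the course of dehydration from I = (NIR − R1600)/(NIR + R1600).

Scan one recorded face every day. If turning a leaf over adds d to I, a daily mean shifts by d times the share of underside scans. Should rolling increase that share, the shift becomes a false trend. In durum flag leaves d is positive, so it would mask drying. If that gap stems from surface structure or composition, spelt's could well differ. Measure d beforehand on both faces of about 20 leaves per watering treatment, and compare it with the treatment gap. During the heatwave, unroll each leaf and clip its upper face.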